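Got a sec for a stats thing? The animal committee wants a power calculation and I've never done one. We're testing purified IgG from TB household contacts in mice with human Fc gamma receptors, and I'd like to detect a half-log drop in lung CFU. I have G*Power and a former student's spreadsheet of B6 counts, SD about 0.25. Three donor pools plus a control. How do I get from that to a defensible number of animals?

I'd ask for 12 mice per group, 48 in total. Your SD of 0.25 gives seven per group, but humanized mice may vary more than B6, so I'd plan on 0.35. First check that the spreadsheet's SD comes from log10 counts within groups, at your intended harvest time. If that is day 14, I'd move to about day 21, with a second IgG dose midway, because humanized mice can carry fewer lung bacteria than B6 at two weeks, which may leave less room to see a drop.

In G*Power, choose t tests, difference between two independent means, a priori. Enter two tails, power 0.80, allocation ratio 1, effect size 1.43 (0.5/0.35) and alpha 0.0167, which covers three comparisons with the control. Comparing pools with each other would take more mice.

For the committee, you could write: "Twelve mice per group provide 80% power to detect a 0.5 log10 reduction in lung CFU at a two-sided familywise alpha of 0.05, with Bonferroni correction for three comparisons. We assume an SD of 0.35, increased from our historical C57BL/6 value of 0.25 to allow for the different strain. Log10 counts will be analyzed by ANOVA with Dunnett's test."

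List the extras separately: one spare per group for losses and four mice per aerosol run for day-one counts. That makes 56 for one run, or 112 if you request an independent repeat now and save yourself an amendment. Mix treatments within cages so that cage effects can't pass for protection.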